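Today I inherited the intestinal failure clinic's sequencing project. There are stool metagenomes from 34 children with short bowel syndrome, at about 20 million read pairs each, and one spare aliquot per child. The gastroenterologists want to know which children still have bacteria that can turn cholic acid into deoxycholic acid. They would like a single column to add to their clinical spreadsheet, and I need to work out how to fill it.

My first instinct is to total the bai hits, but what would I be counting? Mostly baiA, baiB, baiCD, baiF and baiH, which can appear together in short bowel stool that has hardly any secondary bile acids. Related enzymes in nonproducers are the likely source. If all five can mislead me for the same reason, demanding all five gains me little. The column has to rest on baiE.

That makes missing baiE my next worry. Clostridium scindens alone would leave me blind to most carriers, and relaxing identity could pull in distant baiE-like genes with no complete operon around them. I will therefore also take Bai proteins from the Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, with non-pathway homologs as decoys. I will align against all eight proteins, beginning with 80% identity over 30 residues and two independent fragments for each gene.

Before scoring, I want to see every gene against every child, to spot those that persist without the rest. A child with baiE and either baiG or baiI is positive, and I will confirm that the common five accompany them. A child with none of those three is negative. Other patterns get a flag and a look at the alignments, with baiE settling the spreadsheet entry. I cannot insist on the supporting genes, because c-25 makes deoxycholic acid without a baiG ortholog.

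Do I have enough reads? Pairs × abundance × gene length / genome length, for a carrier at 0.1%, gives 20,000,000 × 0.001 × 500 / 3,500,000, or about three fragments. Rarer carriers will often escape me.

This marker choice lacks independent validation, so I will request bile acid measurements on some positives, some negatives and the baiE-only cases. I expect substantial deoxycholic and lithocholic acids in true producers. If nearly every child scores positive, I will suspect my matching first.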